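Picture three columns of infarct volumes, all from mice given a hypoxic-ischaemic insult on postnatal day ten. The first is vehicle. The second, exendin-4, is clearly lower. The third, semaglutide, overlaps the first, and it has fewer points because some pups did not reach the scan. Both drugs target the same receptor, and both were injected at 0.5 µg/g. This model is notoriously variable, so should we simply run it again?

An identical repeat would carry the same bias. Unlike exendin-4, semaglutide at this dose can leave injured pups hypoglycaemic for a day or longer, which could explain both your missing animals and your missing benefit. So sample blood glucose in all three injured groups before dosing, then at half an hour, two hours and one day. If it drops, try one 0.25 µg/g injection with 2 mg/g glucose by mouth, and confirm recovery. Masking remains unproven, so test both doses and vehicle with and without glucose to learn which change helps.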